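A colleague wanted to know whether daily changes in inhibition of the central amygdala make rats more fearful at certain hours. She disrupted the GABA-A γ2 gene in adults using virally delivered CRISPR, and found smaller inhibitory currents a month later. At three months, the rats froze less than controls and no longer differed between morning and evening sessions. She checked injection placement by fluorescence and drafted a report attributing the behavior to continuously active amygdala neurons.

Recordings and fluorescence show the neurons that survived, and reveal little about those that died. Adult γ2 loss can progress from disinhibition to degeneration within two to three months, and central amygdala lesions also reduce freezing. This risk is known from mouse hypothalamus, so she must test it in rats. She should obtain cleaved caspase-3 staining and reporter-independent neuron counts at weeks four, eight and twelve, with control-vector animals. Testing daily timing requires replacing γ2 in adults with a constant, near-normal supply, then confirming retained inhibition and survival through the last session.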